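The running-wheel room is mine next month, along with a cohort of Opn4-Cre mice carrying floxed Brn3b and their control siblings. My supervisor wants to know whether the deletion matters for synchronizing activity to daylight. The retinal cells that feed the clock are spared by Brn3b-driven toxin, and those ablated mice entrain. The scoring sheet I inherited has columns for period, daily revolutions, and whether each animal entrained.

All three columns could look normal in an impaired mouse. The spared cells still carry some Brn3b mRNA, presumably reflecting too little locus activity for a lethal toxin dose. They sit at the bottom of a Brn3b gradient across melanopsin subtypes, and deletion can shrink them just as it shrinks their relatives. I should therefore expect entrainment that persists but is sloppier.

I will record for three weeks on a 12:12 cycle at 100 lux and use the final eight days. For each mouse I need the chi-square periodogram peak, which should fall, and light-phase counts divided by total counts, which should rise. I also need the mean and standard deviation of activity onset relative to lights-off, expecting earlier and more scattered starts. Period and total running should hold steady.

Afterward I will confirm the transcript in backlabeled control cells and count cells in both genotypes to check for loss. The behavioral evidence is thin and comes from males, so this cohort will serve as my pilot. Our deletion covers every melanopsin subtype, so I cannot pin a deficit on the clock-projecting cells alone.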